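A hasty reader of a PET scan would take rising radioactivity in the spine to mean that injected, metal-labelled cells were gathering there. Much of it can be metal spilled by dead cells and then trapped in bone.

An equally hasty cytometrist would call every CD3-bearing cell a T cell. After culture together, however, natural killer cells wear CD3 taken from activated T cells. Each mistake treats a detachable, lasting label as proof that its original bearer is present.

Now try this exercise.

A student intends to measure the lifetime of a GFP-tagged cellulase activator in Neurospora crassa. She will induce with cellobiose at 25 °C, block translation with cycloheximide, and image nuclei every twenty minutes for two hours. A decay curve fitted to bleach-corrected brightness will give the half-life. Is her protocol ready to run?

For the solution, match the activator to the original cell and GFP to the metal or CD3. Proteolysis could separate them, leaving the tougher GFP shining. Her half-life would then be too long, and an unstable factor might be declared stable.

In Trichoderma reesei, surviving GFP seems to be retained in nuclei, so the images can show no cytoplasmic warning. Neurospora may differ, and each fusion needs its own test.

She should first add a time-matched Western blot. At every point, she should freeze biomass, extract it cold with protease inhibitors, and probe about 20 µg with anti-GFP, keeping the membrane down to free GFP at 27 kDa. If the full-length band disappears faster than the fluorescence, she must fit the half-life to that band, normalized for loading.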